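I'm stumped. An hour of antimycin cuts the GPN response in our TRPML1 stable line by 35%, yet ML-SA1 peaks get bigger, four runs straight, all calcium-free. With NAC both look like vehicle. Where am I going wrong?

Probably nowhere. Antimycin generates ROS, which sensitize TRPML1, so an hour of leak can lower the store (smaller GPN response) while ML-SA1 releases what remains faster (bigger peak). Stronger gating can outweigh partial depletion even in an overexpressing line. NAC reversing both fits nicely.

To test that, run an ML-SA1 dose response, roughly 1 to 30 µM. I'd expect a leftward shift, with a smaller integrated response at saturation. Then include ML-SI3 during the antimycin hour and wash before GPN. Use about 50 µM, since oxidant-activated channels may resist the usual dose. Recovery would implicate TRPML1 leak.

If those fail, weaker mitochondrial buffering could be inflating the peak, so see whether acute FCCP plus oligomycin in both groups erases the difference. GPN can also draw on ER calcium, so confirm that its 35% drop survives thapsigargin pretreatment.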